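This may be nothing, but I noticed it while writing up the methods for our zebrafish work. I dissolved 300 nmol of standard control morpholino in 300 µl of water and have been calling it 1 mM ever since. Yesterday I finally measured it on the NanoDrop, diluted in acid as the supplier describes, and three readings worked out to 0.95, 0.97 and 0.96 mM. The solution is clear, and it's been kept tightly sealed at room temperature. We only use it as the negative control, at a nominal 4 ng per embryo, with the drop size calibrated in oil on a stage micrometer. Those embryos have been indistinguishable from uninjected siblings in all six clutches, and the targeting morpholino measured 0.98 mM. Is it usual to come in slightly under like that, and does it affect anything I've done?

Yes, that's quite usual, and it doesn't affect anything you've done. Your readings average 0.96 mM, just 4% below nominal, which is within the combined uncertainty of the supplied amount, your pipetting and the NanoDrop.

Your 4 ng dose works out to about 3.84 ng. For scale, an error of only 2% in drop diameter changes the volume by about 6%, so ordinary injection variation outweighs this. The control and targeting stocks are also within about 2% of each other, making them well matched.

Keep using and storing the stock as you are. For the methods, you could write: "Standard control morpholino was dissolved in water to a nominal 1 mM (0.96 mM by absorbance) and injected at approximately 4 ng per embryo, with drop volume calibrated in oil on a stage micrometer."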